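Just two degrees separate a tidy result from a ragged one in fly salivary glands. A heat-activated gene starts DNA replication nearly in unison after 35 °C, but late and unevenly after the customary 37 °C, probably because the extra heat stalls transcription. My general note is that a stronger push can give a less orderly product.

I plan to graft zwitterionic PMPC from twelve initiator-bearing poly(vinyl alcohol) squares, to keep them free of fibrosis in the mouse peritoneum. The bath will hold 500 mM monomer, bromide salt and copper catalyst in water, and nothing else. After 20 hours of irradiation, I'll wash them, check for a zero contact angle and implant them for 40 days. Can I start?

My bath also pushes without restraint, which risks giving up order for quantity. Unlimited chain growth is my 37 °C, and an uneven surface would be my ragged result, though by a different mechanism. I could get worse capsules and wrongly write off PMPC.

In fact, micrometre PMPC wets perfectly but can provoke far more fibrosis than bare gel, probably because of its roughness. A smooth brush of about ten units can prevent encapsulation. My gentler setting comes from an addition: 50 mM sacrificial initiator to share out the monomer. I'll drop the zero-angle criterion, since short brushes hardly alter wetting. Instead I'll require surface phosphorus and roughness near 1.5 µm RMS, no higher than on bare squares.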